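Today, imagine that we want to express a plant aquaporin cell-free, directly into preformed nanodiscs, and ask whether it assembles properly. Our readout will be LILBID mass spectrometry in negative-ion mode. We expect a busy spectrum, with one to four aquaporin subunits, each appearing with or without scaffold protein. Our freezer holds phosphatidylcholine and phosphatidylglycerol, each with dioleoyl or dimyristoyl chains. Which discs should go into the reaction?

Pick the headgroup and the chains as a pair, and make that pair dimyristoyl phosphatidylglycerol, or DMPG. Lipids that remain on an ion smear its peak, and we have many peaks to fit in.

You might be tempted to avoid an anionic, hydrogen-bonding lipid for fear that it will cling. Yet in empty discs, going by peak width, phosphatidylglycerol leaves no more on the scaffold than phosphatidylcholine with matching chains. With dioleoyl chains they tie. With dimyristoyl chains, phosphatidylglycerol leaves only about half as much. Chain length or unsaturation is the likely reason that its dioleoyl form hangs on better.

The narrowing carries over to proteorhodopsin, so we can expect it for our aquaporin and look for it in the first spectrum. Species of almost identical mass may still need isotope labeling or a scaffold of different mass.

Remember, though, that lipids affect assembly. E. coli MraY is a dimer in DMPG and a monomer in dimyristoyl phosphatidylcholine. So we express into DMPG discs, and we confirm water transport and oligomeric state in that lipid before trusting the result.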